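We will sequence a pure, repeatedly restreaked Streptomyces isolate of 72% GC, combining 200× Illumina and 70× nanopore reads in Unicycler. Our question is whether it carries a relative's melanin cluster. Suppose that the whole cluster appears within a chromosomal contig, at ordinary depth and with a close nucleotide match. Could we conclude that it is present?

Contamination is the obvious objection, but the purified culture and chromosomal location answer it.

The plan also views a genome through a step that recovers sequences unequally, which can make real ones disappear. PCR counts of gene copies fall short in this way when a variant prevents one copy from binding a primer. Here, an assembler that starts from short reads can omit clusters at extreme GC, probably through library bias. Findings differ between laboratories, so anyone claiming absence should check against a polished, independent long-read assembly.

However, that error needs a missing sequence to be read as an absent one. Your conclusion would rest on sequence recovered from end to end, and omissions elsewhere could not undo it. Use Unicycler as proposed and, given that result, report the cluster as present.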